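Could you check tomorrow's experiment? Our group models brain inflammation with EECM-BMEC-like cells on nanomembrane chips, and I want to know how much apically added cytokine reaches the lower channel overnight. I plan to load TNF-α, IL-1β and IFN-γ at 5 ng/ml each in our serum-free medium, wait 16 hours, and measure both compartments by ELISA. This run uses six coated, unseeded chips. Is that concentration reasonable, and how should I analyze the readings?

Yes, use 5 ng/ml. I would start near 1 pg/ml if you were treating live EECM-BMEC-like layers, since a few tens of pg/ml of that mixture can break their barrier overnight. Your chips are unseeded, so there is nothing to injure.

Collect both compartments separately and dilute the samples into each ELISA's range. Multiply concentration by volume, then divide the lower channel's amount by the amount loaded. Also compare total recovery with starting solution incubated in a low-binding tube, which helps distinguish losses on the chip from decay.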